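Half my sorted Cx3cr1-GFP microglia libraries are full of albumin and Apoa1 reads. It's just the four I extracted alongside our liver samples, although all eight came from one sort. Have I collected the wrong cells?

Almost certainly not. All eight came from one sort, and hepatocyte transcripts appear only in those handled beside liver, so this points to carryover during extraction. Liver yields so much more RNA than sorted microglia that a trace on a glove or pipette, or in shared buffer, is enough.

1. Confirm that P2ry12, Tmem119 and Hexb are strong in all eight. Ttr, Apoa2 and Serpina1 genes confined to the affected four would establish liver contamination.

2. If those four also shared a sequencing lane with liver and the others didn't, test their leftover RNA or cDNA for Alb by qPCR. A clean result suggests later carryover or index hopping, and remaking the libraries with unique dual indexes should rescue them.

3. Otherwise, extract any spare lysate with fresh reagents, or use the clean four and replace the rest. Deleting obvious liver genes is insufficient because liver also contributes shared transcripts such as Apoe. Light contamination can be modelled as a covariate, provided it doesn't track your experimental groups, but verify any hits in clean samples.

4. Next time, extract microglia separately, with cleaned pipettes, filter tips and dedicated reagents. Carry a blank through and screen everything for Alb before library preparation.

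Retire the buffers opened that day from low-input work, and check any other small samples extracted with them since. Your sort can stay as it is.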